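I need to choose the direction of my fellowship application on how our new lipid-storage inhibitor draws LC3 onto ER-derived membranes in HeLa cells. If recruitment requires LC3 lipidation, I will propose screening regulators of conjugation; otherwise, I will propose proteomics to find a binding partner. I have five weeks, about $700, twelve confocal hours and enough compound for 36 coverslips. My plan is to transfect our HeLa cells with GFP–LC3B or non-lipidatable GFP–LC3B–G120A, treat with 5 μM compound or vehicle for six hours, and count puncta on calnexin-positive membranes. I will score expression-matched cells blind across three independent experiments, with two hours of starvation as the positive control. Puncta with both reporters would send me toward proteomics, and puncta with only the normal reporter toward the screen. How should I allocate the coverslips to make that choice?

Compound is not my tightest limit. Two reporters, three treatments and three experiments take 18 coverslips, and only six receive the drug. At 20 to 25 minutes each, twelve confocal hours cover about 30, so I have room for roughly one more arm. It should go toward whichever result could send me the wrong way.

Could G120A stay diffuse even if lipidation were dispensable? My cells still lipidate their own untagged LC3, which might occupy limited sites more readily than the mutant does. I would then mistake a preference for a requirement, and matching reporter expression would not help. The extra arm should therefore be cells that cannot lipidate LC3 at all.

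Five weeks is tight for making a clone, so I will borrow an existing ATG5 knockout HeLa line with its parent and confirm by blot that it lacks LC3-II even after chloroquine. The original 18 coverslips will use the parental cells. Twelve more will carry the knockout with each reporter under vehicle or compound, across three experiments, bringing me to 30. The knockout needs its own vehicle baseline and a p62 costain, because aggregates could pass for recruitment.

If the compound draws both reporters onto ER membranes in the knockout, I will propose proteomics, even if G120A stays diffuse in the parent. If only the normal reporter in parental cells responds, I will propose the screen.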